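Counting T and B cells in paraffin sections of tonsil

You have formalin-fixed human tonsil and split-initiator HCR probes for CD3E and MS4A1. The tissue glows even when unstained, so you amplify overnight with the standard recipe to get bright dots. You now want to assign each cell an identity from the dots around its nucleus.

Tune the hairpin concentration before counting. Overnight amplification at the standard 60 nM can create nonspecific dots that inflate positive calls, while a shorter incubation also dims real ones. Keep 12 to 16 hours and try 6 nM of each hairpin, which is 1 µL of each 3 µM stock in 500 µL total. Evidence for this dose is limited, so compare 6, 20 and 60 nM on adjacent sections, each with a no-probe control. Use the lowest concentration that still detects follicular B cells and the T cells between follicles.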